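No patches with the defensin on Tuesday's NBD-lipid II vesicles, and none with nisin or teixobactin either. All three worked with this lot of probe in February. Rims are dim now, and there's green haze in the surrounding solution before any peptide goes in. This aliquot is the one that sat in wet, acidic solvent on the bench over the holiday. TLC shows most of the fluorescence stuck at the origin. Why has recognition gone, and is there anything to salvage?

The probe has almost certainly hydrolysed. Wet acid cleaves lipid II at its pyrophosphate linkage, releasing the labelled headgroup from its anchor. That soluble fragment explains the haze, dim rims and fluorescence at the origin, and leaves your peptides no intact labelled target to cluster.

- Discard this aliquot and Tuesday's vesicles. Neutralising won't reverse cleavage, and repurifying the remainder is rarely worthwhile.
- Run an untouched aliquot beside the damaged one on TLC before throwing it out. If the untouched one migrates normally, make fresh vesicles and confirm patches with nisin.
- If none survives, replace or remake the probe.

Store single-use portions dry or in neutral solvent, dark and under argon at −20 °C or below. Tuesday's result says nothing against the defensin.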